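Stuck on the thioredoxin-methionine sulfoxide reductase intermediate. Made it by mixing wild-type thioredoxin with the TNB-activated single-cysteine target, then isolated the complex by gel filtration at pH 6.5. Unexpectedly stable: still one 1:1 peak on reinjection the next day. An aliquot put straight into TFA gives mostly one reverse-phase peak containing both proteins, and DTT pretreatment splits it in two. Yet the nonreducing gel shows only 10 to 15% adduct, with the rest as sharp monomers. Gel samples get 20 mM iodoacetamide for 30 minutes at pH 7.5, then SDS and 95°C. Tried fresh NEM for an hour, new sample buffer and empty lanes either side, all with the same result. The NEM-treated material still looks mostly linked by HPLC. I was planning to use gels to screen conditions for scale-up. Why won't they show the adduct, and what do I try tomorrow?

Most likely the adduct destroys itself when you add SDS. Wild-type thioredoxin still has its resolving cysteine, probably shielded in the folded complex, where it neither attacks the disulfide nor gets alkylated. Unfolding near neutral pH frees it to release both monomers, whereas TFA keeps it protonated. Sharp bands also fit cleavage before the run.

Tomorrow, unfold in acid first, then alkylate:

1. Precipitate 5 to 10 µg with 15% TCA on ice for 20 minutes, spin, and wash with cold acetone.
2. Dissolve directly in 2% SDS, 50 to 100 mM fresh NEM and 100 mM MES at pH 6.5, so NEM is present as the pH rises. Leave for 30 minutes at room temperature, add nonreducing dye, and load unheated.
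3. Run your usual preparation and a well-separated DTT control too. Also dry some of the linked HPLC peak and dissolve it in the same SDS and NEM mix.

A restored band supports this explanation. Intact mass on your existing NEM-treated complex should also show whether that cysteine escaped labeling, at 125 Da per NEM.

NEM may still lose to the intramolecular attack, so screen by reverse-phase HPLC unless the gel matches it. For scale-up, changing the resolving cysteine to serine or alanine removes the problem, but if you need wild type, your present prep looks good.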